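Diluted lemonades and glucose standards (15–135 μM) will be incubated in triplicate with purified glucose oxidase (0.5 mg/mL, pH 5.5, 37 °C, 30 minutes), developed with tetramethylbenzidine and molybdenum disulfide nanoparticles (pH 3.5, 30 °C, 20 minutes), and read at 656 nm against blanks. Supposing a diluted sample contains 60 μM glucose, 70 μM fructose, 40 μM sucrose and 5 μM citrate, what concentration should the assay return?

The colour comes from hydrogen peroxide, which the molybdenum disulfide uses to oxidise tetramethylbenzidine. Glucose oxidase makes one peroxide per glucose, so what matters is whether anything else in your sample makes peroxide or changes the response to it.

The other sugars deserve a look, since together they outnumber glucose almost two to one. To raise the result by 10%, they would have to respond about 5% as strongly as glucose. Glucose oxidase is highly selective for β-D-glucose, and its activity on fructose and sucrose is far too low for that, even at your generous enzyme loading. Neither sugar oxidises the dye itself.

Sucrose could also contribute by hydrolysis, and complete cleavage would take the reading to 100 μM. Even a 3 μM increase, however, requires about 8% cleavage. Uncatalysed hydrolysis is negligible in 30 minutes at pH 5.5 and 37 °C, and remains well below 1% during the short, mild development at pH 3.5. Appreciable cleavage would need contaminating invertase, which is mainly a concern with crude enzyme and is unlikely with your purified preparation.

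Citrate might conceivably shift the pH or adsorb to the catalyst, but 5 μM is tiny beside any working buffer concentration, and citrate is a poor reductant of the blue product. Dissolved oxygen, at roughly 200 μM, is sufficient for this much glucose, and any incomplete conversion is shared by standards taken through the same steps.

You should get about 60 μM glucose, comfortably within your 15–135 μM calibration, with no meaningful contribution from the fructose, sucrose or citrate. Multiply by the dilution factor to obtain the free glucose concentration in the original lemonade.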